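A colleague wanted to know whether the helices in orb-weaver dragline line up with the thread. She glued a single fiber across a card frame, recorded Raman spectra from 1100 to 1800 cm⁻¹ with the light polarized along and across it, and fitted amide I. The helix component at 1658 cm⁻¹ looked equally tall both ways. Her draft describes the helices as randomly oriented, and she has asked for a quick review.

The conclusion is premature. Silk can contain both α- and 3₁-helices, which, when aligned, favor opposite polarizations in amide I and can cancel there. She should extend her fit to the helical bands at 1266, 1241 and 1416 cm⁻¹ and calculate P = (I∥ − I⊥)/(I∥ + I⊥) from each pair of heights. Clear polarization at 1266 and 1416 would indicate oriented helices, probably of both kinds. The 1241 band cannot decide alone, since β-sheets contribute to it. She can write "consistent with random" only if all these bands also lie near zero with small uncertainties.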